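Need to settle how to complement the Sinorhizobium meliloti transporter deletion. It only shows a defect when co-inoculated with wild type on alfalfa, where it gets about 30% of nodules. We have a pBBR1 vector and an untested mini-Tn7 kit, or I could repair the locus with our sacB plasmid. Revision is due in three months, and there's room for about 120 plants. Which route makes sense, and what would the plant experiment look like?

I'd repair the locus with your sacB plasmid. It's stable and should take three to four weeks, whereas pBBR1 loss or burden could obscure a shift from 30% to 50%. Include a silent change to distinguish the repair from wild type.

Repair excludes secondary mutations but not polarity. If polarity is plausible, or the reviewer wants complementation in trans, use sacB to insert the gene and its promoter at a neutral site instead. Mini-Tn7 would also do that, but give it only a two-week parallel trial.

1. Compete the parent, mutant and repaired strain against the same marked wild type. The parent mix reveals any marker cost.
2. Run two independent experiments a week apart, each with 18 plants per mix and six uninoculated controls, totaling 120.
3. Inoculate 1:1 at your original dose, or about 100,000 cells per seedling, and plate each mix to confirm the ratio.
4. After four weeks without nitrogen, surface sterilize and individually crush about ten random nodules per plant. Score by marker, recording mixed nodules separately.
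5. Compare repair directly with mutant, treating plants as replicates and experiments as blocks. Rescue means beating the mutant and approaching the parent.

This takes about ten weeks. Keep a sucrose-resistant sibling that retained the deletion, since it makes the best matched mutant control.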